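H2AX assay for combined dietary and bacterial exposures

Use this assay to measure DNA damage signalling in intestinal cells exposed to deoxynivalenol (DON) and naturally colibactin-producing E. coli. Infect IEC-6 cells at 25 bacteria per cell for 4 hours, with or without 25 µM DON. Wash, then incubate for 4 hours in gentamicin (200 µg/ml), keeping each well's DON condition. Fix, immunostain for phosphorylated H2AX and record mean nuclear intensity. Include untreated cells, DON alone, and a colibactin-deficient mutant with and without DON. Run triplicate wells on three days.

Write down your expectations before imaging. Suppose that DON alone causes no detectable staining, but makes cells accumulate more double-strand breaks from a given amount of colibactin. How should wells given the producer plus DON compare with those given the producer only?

I first wonder whether DON could suppress the readout, since it inhibits ribosomes and stays present for all eight hours. H2AX and its kinases already exist, however, so phosphorylation needs no new protein. Slower replication could reduce the conversion of lesions into breaks, but I am assuming a net increase in breaks.

Could DON change the bacterial dose during the shared four hours? It targets eukaryotic ribosomes, and I see little reason for 25 µM to alter E. coli growth or colibactin output enough to cancel sensitization. Gentamicin stops the infection in both arms, enters mammalian cells poorly and leaves existing lesions intact.

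Washing and fixation could remove loosely attached, dying cells, while apoptotic cells that remain could stain brightly. Erasing the difference would take substantial selective loss, which seems unlikely this early at a modest bacterial dose. The mutant plus DON would reveal staining caused by general infection stress combined with DON.

I therefore expect higher mean nuclear phosphorylated H2AX with the producer plus DON than with the producer only. Untreated cells, DON alone and both mutant conditions should stay near background.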